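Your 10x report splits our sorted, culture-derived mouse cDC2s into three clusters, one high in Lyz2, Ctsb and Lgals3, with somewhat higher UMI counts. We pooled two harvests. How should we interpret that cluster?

If these are FLT3L cultures, my best bet is cDC2 precursors, which can fill half the MHCII-high cDC2 gate and express macrophage-like genes despite their DC lineage. Otherwise, suspect monocyte-derived or macrophage-like cells, especially if the culture contains GM-CSF. Lyz2, Ctsb and Lgals3 fit that identity, and such cells can share CD11c, MHCII, CD11b and SIRPα with cDC2s while carrying more RNA. Those three genes cannot settle it, though, because cDC2B and DC3-like cells express them too.

First, check the split by harvest, if they were hashtagged, run as separate libraries or came from different sexes. A cluster drawn mostly from one harvest suggests a culture or handling difference, whereas one found in both is more likely a regular product of your cultures. If you pooled untagged cells from the same strain and sex, you cannot recover their origin.

Next, compare groups of lineage genes across all three clusters. Mafb, Fcgr1, Mertk, C5ar1 and Adgre1, with low Flt3, Zbtb46 and Dpp4, support macrophage identity. In FLT3L cultures, retained Zbtb46 with high Csf1r and Cx3cr1 and low Cd83 suggests precursors. Otherwise, if the DC genes are retained, I would label the cluster as cDC2s with a monocyte-like programme. Use cluster averages, since Zbtb46 often drops out in individual cells.

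Doublets are less likely, as modestly higher UMI counts are expected from larger cells. Run scDblFinder on each library, and suspect them if high scores concentrate here and the cluster has no markers of its own. I would not remove it on counts alone. Also check that it survives a lower clustering resolution, since it may be one end of a continuum.

For now, keep it annotated separately and run your main comparisons with and without it. On the next culture, add CD26, CD64 and CD88 to the sort panel. If you find CD26-low cells positive for CD64 and CD88 inside your gate at a similar frequency, you have your likely source and can exclude them. For FLT3L cultures, also add CD115 and CX3CR1, sort cDC2s as double negative, and check the double-positive cells for your cluster's genes. CD83 separates mature from immature cDC2s, which may be your other two clusters. Hashtag the harvests if you sequence again.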